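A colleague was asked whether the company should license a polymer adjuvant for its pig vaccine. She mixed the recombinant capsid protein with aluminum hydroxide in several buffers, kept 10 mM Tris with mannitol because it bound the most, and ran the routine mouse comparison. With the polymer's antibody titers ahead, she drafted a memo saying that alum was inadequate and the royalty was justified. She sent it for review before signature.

Repeat the comparison with alum containing 140 mM NaCl after mixing, before anyone signs. Dilute Tris supplies few ions and mannitol supplies none. Under those conditions, thoroughly adsorbed antigen can still immunize poorly, so the memo may be rejecting alum for a fixable reason. Confirm epitopes and binding in salt, tolerating modest desorption. Then test three antigen levels in tenfold steps at constant aluminum, keeping the original recipe because salt's benefit is unproven for this protein. Judge the royalty against whichever alum raises the better antibody response.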